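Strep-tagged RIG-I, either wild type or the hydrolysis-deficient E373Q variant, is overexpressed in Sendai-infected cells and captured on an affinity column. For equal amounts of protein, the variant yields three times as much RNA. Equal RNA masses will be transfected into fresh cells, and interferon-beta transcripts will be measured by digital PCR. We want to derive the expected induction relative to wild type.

Host and viral RNAs apparently compete for limited RIG-I, which needs hydrolysis to release host duplexes. Let Y be total RNA and C stimulatory RNA per protein, both relative to wild type. Relative activity per mass is then A = C/Y.

Predicting one-third assumes C = 1. But protein trapped on abundant host RNA cannot capture viral RNA, so C, and hence A, approaches zero. Expect induction near background.

Because competition is inferred, measure A against wild-type dilutions, calculate C = A × Y, and quantify viral RNA in inputs and eluates.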